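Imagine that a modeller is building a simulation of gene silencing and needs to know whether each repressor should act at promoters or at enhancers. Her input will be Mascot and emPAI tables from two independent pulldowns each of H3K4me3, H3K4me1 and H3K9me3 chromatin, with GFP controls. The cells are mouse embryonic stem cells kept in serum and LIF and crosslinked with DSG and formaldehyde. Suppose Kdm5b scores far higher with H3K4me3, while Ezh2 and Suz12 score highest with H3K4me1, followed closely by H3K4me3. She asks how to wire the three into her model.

**Question 1. How does she get from the tables to a first draft of the wiring?**

She averages each mark's two emPAI values and sets aside cytoskeletal and cytoplasmic proteins. Each remaining protein needs a Mascot score of 50 or above in some mark pulldown. Its largest average must also be at least five times that in each GFP control and three times that of at least one other mark. The largest average then suggests promoters if it belongs to H3K4me3, enhancers if to H3K4me1, and heterochromatin if to H3K9me3. Assuming all three pass, the draft connects Kdm5b to promoters and the other two to enhancers.

**Question 2. Do two repressors pointing to enhancers justify an enhancer-silencing branch?**

No. Ezh2 and Suz12 are both parts of the Polycomb complex PRC2, so one does not corroborate the other. Their pattern is also a known way for this measurement to mislead in these cells: PRC2 comes out slightly higher with H3K4me1, while ChIP-seq finds it at promoters. One untested explanation is that it spreads over regions poor in both marks. A branch built on that slim lead would carry a wrong location into every prediction that used it.

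**Question 3. What should she do before fixing the connections?**

She should highlight all Polycomb subunits and calculate H3K4me3/H3K4me1 for every protein in each replicate. Polr2a shows her what a promoter binder looks like, and Esrrb shows her an enhancer binder. If they resemble each other, the pulldowns need troubleshooting first.

A strong H3K4me3 preference would have let her place PRC2 at promoters directly. With these scores she must use ChIP-seq, leaving out the enhancer connection if she cannot consult it. Other near ties stay ambiguous until ChIP-seq settles them, and the margins of calls that it contradicts give her a starting idea of "near".

With the references separated, she should connect Kdm5b to promoters on its wide margin, and connect PRC2 to promoters as a single unit on the ChIP-seq evidence.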